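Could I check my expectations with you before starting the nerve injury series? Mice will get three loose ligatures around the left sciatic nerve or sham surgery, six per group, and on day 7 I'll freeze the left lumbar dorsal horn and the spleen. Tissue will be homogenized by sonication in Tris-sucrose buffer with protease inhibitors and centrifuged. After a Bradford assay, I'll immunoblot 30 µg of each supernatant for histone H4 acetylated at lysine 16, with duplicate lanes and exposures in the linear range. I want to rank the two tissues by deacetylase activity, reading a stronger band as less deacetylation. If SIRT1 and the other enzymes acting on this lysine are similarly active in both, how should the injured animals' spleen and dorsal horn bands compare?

An acetyl-H4K16 band reports how many acetylated H4 molecules are in the lane, which is the amount of H4 multiplied by the fraction acetylated. Only that fraction says anything about the enzymes. The Bradford assay equalizes total protein, so I need to ask whether 30 µg of each tissue contains similar amounts of H4.

Histone content follows DNA content. Spleen is packed with small lymphocytes that are mostly nucleus, whereas much of the protein in dorsal horn belongs to axons, dendrites, synapses and myelin. As a rough estimate, spleen should have several times more histone per microgram of protein, which is easily enough to swamp a real difference in acetylation. Your extraction adds to the uncertainty, because histones stay in the supernatant mainly to the extent that sonication has fragmented the chromatin, and that may differ between tissues. Duplicate lanes and linear exposures would just measure the imbalance precisely, and the shams will have it too.

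So I'd expect the spleen band to be clearly stronger even if the deacetylases are equally active. Your proposed reading would then wrongly rank spleen as having less activity.

I'd probe for total H4 with an antibody insensitive to its modifications and express acetyl-K16 relative to that, ideally using acid-extracted histones or whole SDS lysates. You may need to load less spleen to stay in the linear range. That ratio will let you compare acetylation between tissues, and between injured and sham mice within each tissue. It still reflects acetyltransferases as well as deacetylases, though, so to rank the tissues by deacetylase activity itself, measure deacetylation of an H4K16ac substrate in the extracts, with and without NAD⁺ and suitable inhibitors.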